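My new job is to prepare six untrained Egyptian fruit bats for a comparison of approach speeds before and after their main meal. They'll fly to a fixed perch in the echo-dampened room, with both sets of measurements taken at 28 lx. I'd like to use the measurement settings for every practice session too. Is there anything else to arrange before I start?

Could the lighting hold them back? It would if I were starting them at about 0.76 lx, where beginners miss the 80% landing mark even with around 100 tries. For measurements that dim, I'd teach them in the light beforehand.

Mine are all at 28 lx, though, and bats learn this task at that level. I have no transfer to prepare for. I'll train at 28 lx as intended and start measuring each bat once it lands on at least 80% of trials two days in a row.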